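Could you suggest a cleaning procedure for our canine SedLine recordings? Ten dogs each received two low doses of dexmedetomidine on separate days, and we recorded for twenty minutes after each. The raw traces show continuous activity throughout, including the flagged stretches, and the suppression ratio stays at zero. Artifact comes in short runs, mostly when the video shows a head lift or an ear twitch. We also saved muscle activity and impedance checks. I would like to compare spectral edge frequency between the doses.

A quick average over all epochs would mix movement with brain activity. Muscle signals can push spectral edge frequency upward, and slow motion swings can pull it downward, so a difference in fidgeting could pass for a drug effect on the EEG. Ordinary artifact rejection is the right remedy here.

Rejection becomes risky when anesthesia is deep enough to cause heavy suppression. SedLine sometimes flags that nearly flat EEG in motionless dogs, and deleting it removes the deepest periods. It does so inconsistently, so low artifact alone would not settle the matter. Your traces, however, remain continuous even where flagged. You have no suppressed periods to lose, and you can proceed as usual.

1. Align the EEG, artifact percentage, muscle activity and video, and choose the same window after dosing for every session.
2. Fix an artifact threshold and a minimum amount of usable recording before looking at the dose comparison. Apply both identically to the two doses.
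3. Drop epochs above the threshold, along with any that show obvious movement or poor electrode contact. Look over a sample of the remainder to confirm that it is clean.
4. Calculate the loss for each session as 100 × excluded time / total time. Report it by dose, since the lighter dose may allow more movement.
5. Take the median spectral edge frequency of the retained epochs for each dog at each dose.
6. Subtract each dog's lower-dose value from its higher-dose value. Plot these differences and report their mean with a 95% confidence interval, using a paired t test if they look roughly normal. The dog is the unit of analysis, because neighboring epochs are not independent.

Describe the result as the dose difference during quiet sedation, since that is what the retained epochs represent.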